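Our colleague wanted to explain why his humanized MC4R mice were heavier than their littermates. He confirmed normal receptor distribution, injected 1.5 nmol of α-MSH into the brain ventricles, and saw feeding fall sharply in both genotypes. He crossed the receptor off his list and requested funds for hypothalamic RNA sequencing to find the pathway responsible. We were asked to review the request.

The sequencing should wait, because the receptor has not been cleared. A receptor that needs much more α-MSH than normal can still suppress feeding fully when flooded with it, yet respond poorly to what the brain releases. That could explain the extra weight.

He was right to choose α-MSH, which mice make themselves. The change that matters is the amount. He should titrate it in wild-type littermates in three- to fivefold steps and find the smallest dose that dependably reduces intake. He should then compare genotypes with vehicle, that dose, and about five times more as a positive control. Reasonable first guesses are 40 and 200 pmol, although they are too weakly established to replace the titration.

Injections should come two hours before lights-off, with intake measured for five hours and normalized to individual baselines. He must test the genotype-by-dose interaction, since significance in one genotype alone establishes no difference. If the knock-ins lag at the small dose and catch up at the larger one, reduced receptor sensitivity becomes his leading explanation.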